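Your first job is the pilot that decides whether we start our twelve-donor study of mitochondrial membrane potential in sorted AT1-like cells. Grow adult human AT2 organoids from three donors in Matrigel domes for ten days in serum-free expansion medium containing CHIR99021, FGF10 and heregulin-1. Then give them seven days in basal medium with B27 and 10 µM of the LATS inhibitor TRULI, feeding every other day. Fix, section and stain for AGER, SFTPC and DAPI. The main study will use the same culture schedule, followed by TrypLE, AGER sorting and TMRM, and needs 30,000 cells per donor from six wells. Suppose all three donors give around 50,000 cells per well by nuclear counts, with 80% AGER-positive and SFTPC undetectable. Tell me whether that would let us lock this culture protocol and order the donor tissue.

On paper the yield is generous. Six wells at 50,000 cells and 80% positivity hold 240,000 AGER-positive cells, so we need to recover only 12.5%. The question is whether anything between the dome and the TMRM reading could cost more than that allows.

The culture itself gives me little concern. Withdrawing CHIR99021 and inhibiting LATS should drive YAP-dependent AT1 differentiation, and AGER with loss of SFTPC in all three donors would support calling the cells AT1-like. Residual AT2 cells would be scarce, and sorting deals with the negative fifth. Counting nuclei in sections is imprecise, but even a twofold overestimate would leave a fourfold margin.

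The pilot, however, fixes the cells where they sit, whereas the main study must get them out alive. Organoids can stay behind with the gel or plastic, though careful harvesting usually limits that. TrypLE is the harder step. AT1-like cells tend to be thin, spread and tightly joined, so a short digestion risks leaving sheets that end up on the strainer or in the doublet gate, while a long one risks tearing them. Survivors then need an intact extracellular AGER epitope, which proteolysis may reduce and which staining in sections cannot vouch for. Finally, a cell can pass the sorter and exclude a viability dye yet have mitochondria depolarised by handling. These losses multiply, and none is measured by the pilot. Recovery might well exceed 12.5%, but if it does not, the remedy could be a shorter differentiation or a different culture format, which changes the very protocol we would have locked.

So no, that result alone would not justify locking the protocol or ordering tissue. I am confident of that, although I am not predicting that the sort will fail. I would grow six extra wells per pilot donor and take them through the exact TrypLE, AGER sort and TMRM procedure on day 17, including an FCCP control. We order once each donor gives at least 30,000 live sorted cells with a clear FCCP-sensitive signal.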